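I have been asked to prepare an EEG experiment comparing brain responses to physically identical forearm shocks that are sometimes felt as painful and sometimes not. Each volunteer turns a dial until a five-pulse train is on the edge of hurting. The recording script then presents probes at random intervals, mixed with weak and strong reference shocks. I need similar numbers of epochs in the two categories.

The usual choice is to replay the dialled setting, but that would probably leave me short of non-painful epochs. A shock that seems borderline under one's own control tends to hurt when it arrives unannounced among stronger ones. A few rating points of overshoot can put most probes in the painful bin, even after lowering the target and shortening the train.

I will have volunteers dial five pulses to −5 or below, where −50 is no sensation, 0 is pain threshold and +50 is the worst imaginable pain. Keeping that current, I will use one and seven pulses as references and no more than three as the probe.

The evidence for these amounts is thin and concerns the lower back, so the deciding step is a rehearsal with the actual recording script. If well over half the probes score above zero, I will try two pulses or a −10 target and rehearse again, checking that the strong reference remains painful.

Redialling between runs will not cure the offset. I will log current, mean rating and fraction painful for every run.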